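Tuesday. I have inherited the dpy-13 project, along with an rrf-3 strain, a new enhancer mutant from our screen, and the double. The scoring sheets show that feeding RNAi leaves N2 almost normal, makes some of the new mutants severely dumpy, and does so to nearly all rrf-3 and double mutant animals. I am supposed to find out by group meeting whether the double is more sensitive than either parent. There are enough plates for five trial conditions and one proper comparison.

I need to bring rrf-3 off the ceiling by cutting the food with empty-vector bacteria. My habit would be to keep halving, but that assumes there is plenty of dose to spare. N2 hardly responds, so rrf-3 may be only just over the knockdown needed to look severely dumpy. If so, swapping out a third of the culture could nearly empty that category, and my first halving would already overshoot.

I will spend all five conditions at the top: 100%, 85%, 75%, 67% and 50%. After equalizing the culture densities, that means 2.0, 1.7, 1.5, 1.34 and 1.0 mL of RNAi culture, each brought to 2 mL with vector. I will put rrf-3 on all five and use any spare plates for the double.

Do I need a mixture that affects half the animals? No, because I only care whether the double goes up. I will take the strongest one that leaves around 5–20% of rrf-3 severely dumpy. If the score crashes between neighbors, I can try the double on the weaker one or split the gap. I will move below 50% only if most animals are still affected there. That could happen, since the case for a sharp drop rests on a different clone, and body shape may respond more gradually than arrest. The pilot will tell me.

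For the comparison, both singles and the double must share one seeding batch, or a small dose difference could pass for genetics. I will keep them at 20°C and give each a vector-only plate to check its normal shape. If everything comes out near zero or near 100%, I have learned only that the dose needs changing.

A positive result will need a second weak clone, probably myo-2. I also need to find out whether both alleles are null before I suggest separate pathways.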